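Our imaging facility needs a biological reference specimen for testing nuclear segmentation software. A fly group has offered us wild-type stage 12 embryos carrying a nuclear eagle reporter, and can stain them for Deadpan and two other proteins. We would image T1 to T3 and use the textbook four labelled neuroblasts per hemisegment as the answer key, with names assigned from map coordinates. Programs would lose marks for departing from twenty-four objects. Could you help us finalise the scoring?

Your field of view is thoracic, so the expected total is thirty. Each thoracic hemisegment has a fifth Eagle-positive neuroblast at this stage, provisionally termed NB3-4. A key of twenty-four would penalise correct programs and reward those that fuse neighbouring nuclei. Coordinates would also give wrong names, since NB3-4 occupies the site usually assigned to NB3-3.

Request Msh and Engrailed as your other stains, and build the key by manually annotating nuclei with both reporter and Deadpan. Mark the two posterior Engrailed-positive cells as NB6-4 and NB7-3. Of the other three, label the Msh-negative cell NB3-3, its Msh-positive medial neighbour NB3-4, and the anterolateral Msh-positive cell NB2-4. Store the markers with each label, because maps differ in their use of the name NB3-4.

Image some mid-abdominal segments too, where that medial neighbour should be absent.

Grade programs against the annotated objects in each stack. Evidence for the fifth cell is limited to one study, and it may not always be visible. Wherever you find only four, search again, then record what you can actually resolve.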